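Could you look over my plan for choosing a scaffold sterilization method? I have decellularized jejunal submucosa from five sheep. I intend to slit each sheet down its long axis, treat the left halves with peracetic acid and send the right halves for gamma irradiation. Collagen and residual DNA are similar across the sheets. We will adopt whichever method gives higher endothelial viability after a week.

A quick left-versus-right result could pick the wrong sterilant. Pig jejunal submucosa has adjacent smooth and wrinkled regions, and smooth tissue can give viability tens of points higher despite matching collagen and residual DNA. Sheep need their own check, so inspect and photograph your sheets first. Separate any visible regions, or the two sides if none show, and randomize pieces of each to both methods. Calculate day-7 treatment differences within each region, using sheep as replicates. Then compare regions under the same sterilant to learn whether location matters in sheep.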